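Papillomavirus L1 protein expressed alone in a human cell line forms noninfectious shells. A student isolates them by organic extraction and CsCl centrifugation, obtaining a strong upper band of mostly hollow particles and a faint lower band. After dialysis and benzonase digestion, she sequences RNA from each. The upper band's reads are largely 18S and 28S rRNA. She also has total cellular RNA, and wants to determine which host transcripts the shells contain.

Question 1. Do the ribosomal reads show that the shells trapped ribosomal material?

They do not. Cellular RNA can survive extraction, settle at that density and resist benzonase without L1. Hollow shells contribute so little RNA that this background may dominate. Its carrier is uncertain, and its level must be measured in each system.

Question 2. Which comparison identifies candidate cargo?

She should identically process equal numbers of cells with and without L1, ideally in triplicate, collecting both band positions from every tube. Total RNA cannot show what survives purification. At each position, she divides particle counts per million by control counts per million and tests the counts in edgeR. After removing low-count transcripts, eightfold enrichment with adjusted p below 0.01 is a sensible starting threshold. Unenriched RNA is indistinguishable from background, though it might still be captured nonselectively.

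Question 3. What remains to be checked for an enriched transcript?

Equal-volume RT-qPCR checks its amount, and total RNA from both cultures checks expression. Microscopy and rebanding check for stray full particles. Nuclease treatment after opening the shells tests enclosure, provided the control is disrupted too.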